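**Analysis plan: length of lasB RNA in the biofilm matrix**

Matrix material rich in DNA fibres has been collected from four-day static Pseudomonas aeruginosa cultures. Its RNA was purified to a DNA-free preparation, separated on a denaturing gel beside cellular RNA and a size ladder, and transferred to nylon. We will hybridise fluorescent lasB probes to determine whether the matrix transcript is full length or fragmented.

The target here is purified, denatured RNA. In intact matrix, extracellular DNA shields bound transcripts from probes, and imaging them requires a titrated partial DNase I digestion (about 0.05–0.1 mg/mL, 30 minutes, 37°C). Purification has already removed that DNA, so we will hybridise the membrane by the standard northern protocol without pretreatment.

We will estimate sizes from a plot of log ladder length against migration distance. A band matching the cellular transcript will be scored as full length, and shorter products as fragments, provided the cellular sample is undegraded.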